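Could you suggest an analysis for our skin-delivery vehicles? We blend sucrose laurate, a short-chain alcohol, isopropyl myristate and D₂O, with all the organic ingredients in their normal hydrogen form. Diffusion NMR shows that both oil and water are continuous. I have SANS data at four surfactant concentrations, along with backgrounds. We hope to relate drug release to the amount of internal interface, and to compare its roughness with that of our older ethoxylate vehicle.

First establish whether your tails can supply those numbers. Sucrose headgroups probably scatter as an extra layer, so routine fitting could make this vehicle look sharper and richer in interface than it is.

Start with Teubner–Strey fits of the peaks, giving period d and correlation length ξ. Then subtract independently fixed backgrounds and fit I = Kq⁻⁴exp(−q²t²) for provisional roughness t.

Next, graph q⁴exp(q²t²)I against q, keeping the whole tail. Vary the background and t within reason. If a hump or climb persists instead of a plateau, reject the model for that sample.

Compute S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq treated consistently and φ the oil's fraction of oil-plus-water volume. Check whether (d/2)(S/V)/[φ(1−φ)] lies near 6–7, since a higher figure suggests exaggerated area.

Where you find plateaus, publish S/V and t as apparent, without claiming a sharper interface than the ethoxylate's. Elsewhere, withhold both and relate release to d or the model-dependent area 14φ(1−φ)/d. The headgroup explanation remains untested, and you would need contrast variation to examine it.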